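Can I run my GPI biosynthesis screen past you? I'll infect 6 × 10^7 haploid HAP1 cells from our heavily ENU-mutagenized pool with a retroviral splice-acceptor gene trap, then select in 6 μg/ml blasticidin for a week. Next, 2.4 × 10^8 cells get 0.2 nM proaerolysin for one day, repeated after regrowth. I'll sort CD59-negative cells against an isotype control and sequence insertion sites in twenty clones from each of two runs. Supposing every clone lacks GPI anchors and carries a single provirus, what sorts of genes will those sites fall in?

The natural expectation is GPI pathway genes, such as PIGA, other PIG genes and GPAA1, because one insertion can knock out a haploid gene and proaerolysin kills cells displaying GPI anchors.

But that assumes the provirus caused the loss. Spontaneous mutants might be rare enough to ignore, whereas your pool has already been heavily mutagenized. With roughly two dozen required genes, each inactivated by ENU in perhaps one cell per thousand to ten thousand, around 0.2 to 2% could lack anchors before infection. A single insertion might disable one of those genes in roughly 0.01 to 0.1% of cells. Blasticidin only selects for carrying the vector, and neither the toxin nor CD59 sorting distinguishes the two causes. Having one provirus doesn't establish causation either.

So I expect most sites to be bystanders, scattered among unrelated, generally active genes where retroviruses like to integrate, with perhaps a few real hits and little agreement between runs. Start from unmutagenized HAP1 cells instead, and confirm candidates by restoring surface CD59 with the corresponding cDNA.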